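An amyloid researcher would naturally assume that if an inhibitor stops protein clusters forming on fibrils, any membrane damage it prevents came from clusters formed there. But the inhibitor can also neutralise finished clusters that arose from free protein. The fibril route then gets credit for another route's products.

Now consider a neurophysiologist who measures an inward sodium leak as the current that gadolinium removes. In low calcium and magnesium, gadolinium probably removes an outward current too. The two partly cancel, and the leak looks too small. Both researchers have subtracted two things and given the difference one name.

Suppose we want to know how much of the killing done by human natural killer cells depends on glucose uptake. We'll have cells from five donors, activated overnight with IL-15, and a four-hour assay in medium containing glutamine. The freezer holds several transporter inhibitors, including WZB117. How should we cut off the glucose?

If we reach for an inhibitor, we too will be naming a difference. Glucose import is our fibril route, or our sodium leak, and the process next door is respiration. Which way would we err? The two currents oppose each other, but respiration and glycolysis both supply energy. So, as with amyloid, we'd probably give our target too much credit.

There is a particular reason for suspicion. In activated human CD4+ T cells, WZB117 can depress oxygen consumption at just 1 µM, probably off-target, although stopping glycolysis takes about 100 µM. Choosing a gentle dose therefore guarantees nothing. Laboratories disagree about this, and our killer cells need their own test.

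So put them in glucose-free medium with glutamine, and inject vehicle or doses from 1 to 100 µM. Watch oxygen consumption for 25 minutes. A fall now can't come from blocked glucose import. Then add glucose to 1 g/L and measure acidification. We want strong glycolytic inhibition with normal respiration and viability. Be prepared for no dose to deliver that, and to withdraw glucose and add it back instead.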